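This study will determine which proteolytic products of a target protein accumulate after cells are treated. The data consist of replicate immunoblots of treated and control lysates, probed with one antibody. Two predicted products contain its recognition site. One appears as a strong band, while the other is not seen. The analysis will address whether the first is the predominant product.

Neither product will be ranked from signal alone, because an antibody can nearly miss a fragment that retains its whole epitope. Evidence for this is limited, so we will test our antibody.

We will generate both products from purified protein and compare blotting with Coomassie staining, estimating molar amounts as stain intensity divided by sequence-calculated mass. Dilutions spiked into denatured lysate will establish each product's response and detection limit. We will call the first predominant only if its calibrated amount exceeds the second's detection limit. Otherwise, we will use another antibody or targeted mass spectrometry.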